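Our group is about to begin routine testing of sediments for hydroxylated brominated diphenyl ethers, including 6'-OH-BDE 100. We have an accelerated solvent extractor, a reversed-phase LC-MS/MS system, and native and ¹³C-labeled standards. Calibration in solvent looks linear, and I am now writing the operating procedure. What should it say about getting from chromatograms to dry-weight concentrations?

Give 6'-OH-BDE 100 its own integration rule. Both isotopic forms yield an unidentified OH-pentaBDE just ahead of the parent. Extraction enhances this, so solvent calibration understates it, and discarding the extra peak as interference costs signal and detections.

Have analysts add label before extracting and establish the product's offset by comparing an extracted spike with a standard. Because matrix moves retention, each injection's labeled pair should define the window. They should examine both positions and accept only native peaks with labeled coelution and a confirmation transition.

For all vials, define R as the combined native parent and product areas over the combined labeled areas. Plot standard R against the native/labeled concentration ratio. Concentration in ng/g is then [(R − intercept)/slope] × ng of label/g of dry sediment.

Require flags for product-only results and for product proportions that disagree between channels. Equal response remains unconfirmed, and a nearly twofold underestimate is possible, so require native spike and label recoveries from combined areas. Extend the rule to other congeners only if their extracted spikes behave likewise.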